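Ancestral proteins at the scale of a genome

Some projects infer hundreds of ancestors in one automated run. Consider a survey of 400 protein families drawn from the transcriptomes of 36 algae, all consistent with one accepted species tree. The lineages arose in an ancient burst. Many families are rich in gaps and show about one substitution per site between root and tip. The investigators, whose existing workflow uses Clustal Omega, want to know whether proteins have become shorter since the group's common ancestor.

The customary design passes the species tree to the aligner for every family, but with Clustal Omega or PAGAN this can worsen the very node the survey needs. Most other ancestors improve, so a quality score averaged across nodes conceals the loss at the root. Moreover, most aligners produce overlong ancestors, probably by scattering homologous residues into extra columns. That error appears costlier than packing unrelated residues together, and here it could masquerade as evolutionary shrinkage.

Route the divergent families through MAFFT instead, choosing L-INS-i (`--localpair --maxiterate 1000`) for one alignable domain and E-INS-i (`--genafpair --maxiterate 1000`) for several. Add a parallel PRANK run with the species tree, which does help that program. If Clustal Omega must stay, let it compute its own guide tree. In every case, use the species tree for marginal reconstruction and likelihood-based indel inference, without trimming. Treat length changes that depend on the aligner as unresolved.

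Real proteins may rank the programs differently. To check, simulate families on the species tree, align each inferred root with the true root, and calculate accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.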